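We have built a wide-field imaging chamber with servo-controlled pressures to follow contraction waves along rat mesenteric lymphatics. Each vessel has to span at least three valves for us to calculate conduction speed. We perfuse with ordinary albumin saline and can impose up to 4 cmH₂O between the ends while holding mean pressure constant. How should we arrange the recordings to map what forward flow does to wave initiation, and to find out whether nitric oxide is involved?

Your three-valve minimum is what matters here. Segments that long seldom slow at gradients up to 4 cmH₂O, however healthy, probably because shear stays too low. Fill the tubing, pipettes and lumen with albumin saline containing 1 mM L-arginine. Most should then contract less often and less strongly, but label these maps as enhanced responses.

Arginine competes with L-NAME, so inhibition surviving 100 µM would not exclude nitric oxide. Do the blockade in separate, unsupplemented two-valve segments, which usually respond unaided. Support for this approach is modest, so try a few vessels first.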